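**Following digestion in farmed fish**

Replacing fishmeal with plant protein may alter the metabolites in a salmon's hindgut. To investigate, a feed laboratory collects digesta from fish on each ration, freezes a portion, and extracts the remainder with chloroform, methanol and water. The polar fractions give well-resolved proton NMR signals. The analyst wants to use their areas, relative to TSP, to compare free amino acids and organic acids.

Good resolution does not guarantee trustworthy areas. Gut extracts may retain macromolecules whose broad signals add area to each window, exaggerating minor metabolites most. Because this addition varies between fish, rescaling cannot remove it. Look for diverging baselines at 1–5 ppm on a common vertical scale.

The preferred remedy is to ultrafilter water extracts of the digesta. Give 3 kDa filters ten rinses, load them, and spin for 30 minutes at 14,000 × g and 4 °C.

Alternatively, filter matched portions from each ration to guide a numerical correction. Lower every point of each phased, unfiltered spectrum by the minimum within a distance W on either side. Then subtract the average of its peak-free first sixteenth. Vary W from a starting value of 175 Hz until the baselines best resemble the filtrates', and use that setting for every fish. Reintegrate, avoiding the enlarged water region.

A credible ration effect withstands modest changes in W and also appears after filtration. The correction's accuracy is not established for fish, so test key compounds by standard addition.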